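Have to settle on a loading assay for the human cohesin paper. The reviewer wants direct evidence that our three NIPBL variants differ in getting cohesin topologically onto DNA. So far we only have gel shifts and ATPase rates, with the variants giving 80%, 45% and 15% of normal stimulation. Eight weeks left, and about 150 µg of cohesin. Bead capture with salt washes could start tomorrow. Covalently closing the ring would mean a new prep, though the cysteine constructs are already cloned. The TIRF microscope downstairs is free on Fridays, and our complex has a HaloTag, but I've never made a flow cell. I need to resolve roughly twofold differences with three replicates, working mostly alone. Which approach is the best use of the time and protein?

Use bead capture, with release by linearization as your evidence for topology. It should resolve twofold differences, though probably not 80% from wild type.

- Spend two weeks optimizing, starting with 50 nM cohesin, 100 nM NIPBL, 100 ng plasmid and 1 mM ATP in 20 µL at low salt. A hundred reactions use about 60 µg.
- Choose a time before loading plateaus, wash with 750 mM NaCl, and run all variants beside wild type on three days, including no-ATP and no-NIPBL controls.
- For each variant, show that cutting the captured plasmid releases it while mock digestion doesn't. A prehydrolysis intermediate can also pass this test, so if a low-ATPase variant loads surprisingly well, try removing the intermediate with an hour in high salt at 32 °C, checking that wild type keeps its DNA.

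Start the cysteine prep only if the reviewer explicitly demands covalent closure or release is unconvincing by week two. Skip TIRF, since learning it could take all eight Fridays.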